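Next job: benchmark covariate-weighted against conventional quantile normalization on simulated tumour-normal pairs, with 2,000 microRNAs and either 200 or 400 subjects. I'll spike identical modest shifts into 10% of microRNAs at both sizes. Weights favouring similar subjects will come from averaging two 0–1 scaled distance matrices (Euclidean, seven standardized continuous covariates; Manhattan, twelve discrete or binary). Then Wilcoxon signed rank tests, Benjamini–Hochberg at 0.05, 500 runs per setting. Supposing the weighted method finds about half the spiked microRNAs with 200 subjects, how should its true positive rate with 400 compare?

The weights depend on the distance metrics, so another choice could change which subjects count as similar and shift power or error rate somewhat. Here, though, the same recipe applies at both sizes, and its effect is already reflected in the 50% baseline, so it should not reverse the gain from more pairs. Finding half of the 200 spiked microRNAs implies a Benjamini–Hochberg cutoff near p = 0.0026, or a typical z of about 3. Doubling the subjects multiplies that by √2, to about 4.2, while extra discoveries loosen the cutoff slightly. The true positive rate with 400 should therefore be clearly higher, roughly 85–90% if the spiked microRNAs have similar variances.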